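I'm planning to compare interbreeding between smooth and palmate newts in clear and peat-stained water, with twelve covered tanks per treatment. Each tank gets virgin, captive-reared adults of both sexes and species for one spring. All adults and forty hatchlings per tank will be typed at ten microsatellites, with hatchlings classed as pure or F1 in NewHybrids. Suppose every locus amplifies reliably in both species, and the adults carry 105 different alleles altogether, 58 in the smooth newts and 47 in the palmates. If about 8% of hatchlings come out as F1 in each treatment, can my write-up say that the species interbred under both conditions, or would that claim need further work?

Your claim rests on the F1 calls being real hybrids and on the matings having happened in the assigned water. Virgin adults rule out sperm stored from earlier matings, and covered tanks keep other newts out, so the calls are the part to examine.

The strongest way for them to be wrong would be for the species to share alleles, so that some pure hatchlings inherit combinations that look intermediate. NewHybrids could then return a similar background of false F1s in both treatments, much like your 8%. But your counts exclude this. The 58 smooth newt alleles and 47 palmate alleles add up to exactly the 105 found overall, so none is shared. Because you type every possible parent, all ten loci are diagnostic within this experiment. An F1 must carry one allele from each species at every locus, which no pure mating can produce.

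Genotyping failure is no better an explanation. The loci amplify reliably in both species, and dropout would make a hybrid look purer anyway. An occasional mutation or sizing error could not supply the other species' allele at ten loci. Mixing DNA from two pure hatchlings could, but with this much variation it would generally give three or four alleles at several loci, which ordinary scoring would reveal.

With 480 hatchlings per treatment, 8% is about 38 F1s in each. They could be siblings from a few matings, which matters when comparing rates and means that matching percentages do not establish that staining has no effect. It does not weaken the evidence that interbreeding occurred, since one successful cross in each treatment is enough.

The risk of that result being an artefact is negligible. You can write that the species interbred in both clear and peat-stained water in your tanks, without further work.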